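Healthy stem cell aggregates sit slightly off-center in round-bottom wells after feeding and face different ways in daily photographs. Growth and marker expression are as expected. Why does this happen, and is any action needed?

This is normal, and no action is needed. The aggregates are unattached, so feeding or carrying the plate rolls them around. The bottom of the well is nearly flat at its center, so they can settle slightly to one side, facing any direction.

If you want more comparable photographs, a few habits help:

- Image before feeding, and let the plate rest on the stage for a minute or two.
- Add medium slowly down the wall, and check where the aggregate sits before aspirating so you don't remove it.
- Track projected area across several aggregates, since a single diameter varies more with orientation.

With growth and markers as expected, carry on with your usual routine.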